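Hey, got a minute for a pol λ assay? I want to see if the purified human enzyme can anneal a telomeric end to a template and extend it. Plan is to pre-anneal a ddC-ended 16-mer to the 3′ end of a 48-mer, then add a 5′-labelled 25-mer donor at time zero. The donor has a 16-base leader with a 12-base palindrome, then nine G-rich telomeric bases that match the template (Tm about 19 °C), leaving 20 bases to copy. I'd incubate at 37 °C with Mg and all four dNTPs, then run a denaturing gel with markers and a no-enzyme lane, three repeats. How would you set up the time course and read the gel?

Let's draw the substrate. The blocked 16-mer covers the template's 3′ end, leaving 32 single-stranded bases. The donor pairs through its last nine and extends away from that duplex, copying 20 bases. Our labelled 25-mer should therefore become a 45-mer.

Does a Tm of 19 °C sink us at 37 °C? Only a small fraction will be paired at any moment, but capturing that short-lived junction is what we're testing, and each added base stabilises it. It does mean that product alone won't distinguish active annealing from capture of spontaneous pairing. A comparison with exonuclease-deficient Klenow, matched for activity on a stable primer, would help there.

What about the palindrome? It can form a hairpin or join two donors, but it lies in the leader, so either structure leaves the nine-base 3′ tail free. To mislead us, that tail would have to prime on donor sequence or gain untemplated bases. Either would be unlikely to give a clean 45-mer, and a lane without template checks both.

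As starting conditions, we could use roughly 20 nM donor, 50 nM template duplex and 100 nM enzyme. We prewarm everything, add donor at time zero, and quench aliquots in formamide and EDTA at 0, 1, 2, 5, 10, 20, 40 and 60 minutes, taking the no-enzyme and no-template controls to the last point. We heat the samples and run a warm 15% urea gel to keep the hairpin melted. We expect the 25-mer to fade into a ladder, since pol λ is fairly distributive, with the 45-mer accumulating later and perhaps a faint 46-mer. We plot total extended and full-length product as fractions of lane signal and take the rate from the early linear points. Enzyme- and template-dependent extension to 45 bases shows that pol λ can use this telomeric pairing to prime synthesis.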